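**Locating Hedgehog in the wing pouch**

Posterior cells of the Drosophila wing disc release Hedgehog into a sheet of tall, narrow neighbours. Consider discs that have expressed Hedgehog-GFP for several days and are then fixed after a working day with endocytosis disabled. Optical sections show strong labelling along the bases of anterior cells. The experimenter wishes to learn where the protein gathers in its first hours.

These discs cannot settle the question, because their basal signal may represent redistributed older protein or a high cumulative dose. When synthesis begins with the block, cholesterol-modified Hedgehog instead forms apically biased puncta, some basolateral, without basal membrane accumulation. Basal sections alone miss much of it.

Synchronise the two events by combining Gal80ts with shibire-ts and shifting from 18°C to 32°C for 8 to 24 hours. Mark producing cells and supply them with wild-type Dynamin. Prepare uninduced, unblocked and constitutive controls, and fix promptly.

Record the entire epithelium and lumen at 0.5 µm intervals, selecting display planes from XZ projections. Set detection thresholds on uninduced tissue, beginning with a minimum volume of 0.03 µm³. Measure shortest three-dimensional distances to the source, normalising each disc's histogram before averaging. Phalloidin and Patched staining should place nearly all puncta at cell surfaces. Continuous basal labelling calls for a check on leaky expression.

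The apical bias is qualitative and should be confirmed in one's own side views. Fixed images of tagged protein establish accumulation sites but not transport routes.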